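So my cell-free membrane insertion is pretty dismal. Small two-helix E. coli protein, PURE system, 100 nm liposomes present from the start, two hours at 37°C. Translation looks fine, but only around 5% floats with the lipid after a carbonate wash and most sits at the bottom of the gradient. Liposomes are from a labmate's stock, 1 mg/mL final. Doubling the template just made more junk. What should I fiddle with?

Change the liposomes first. Your protein is probably aggregating before it finds a suitable membrane, which would explain why more template only made more junk.

1. Make a fresh batch, and ask what was in the borrowed one, since pure PC or old lipid can insert poorly. Try E. coli polar lipids or 70:30 DOPE:DOPG in a PURE-compatible buffer at 1, 3 and 6 mg/mL, checking that translation holds up.
2. Slow synthesis so insertion can keep pace. Use a quarter of your original template at 30°C.
3. Supply YidC, which many small E. coli membrane proteins need. Start near one per 2,000 lipids, and add SRP and FtsY if that alone doesn't help.
4. Check that the lipid itself floats after carbonate, using 0.1% rhodamine-PE. If it stays low, load in denser medium, such as 40% Nycodenz, and spin longer.

For the first run, cross the lipid series with the two synthesis conditions, and include a reaction without liposomes to see whether your 5% is above background. Add one with inverted inner membrane vesicles too. If only those work, a missing protein factor is likely, and they also make a good fallback.

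Compare the amount floated as well as the percentage, then confirm your best condition by protease protection, as carbonate resistance alone doesn't prove correct insertion.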